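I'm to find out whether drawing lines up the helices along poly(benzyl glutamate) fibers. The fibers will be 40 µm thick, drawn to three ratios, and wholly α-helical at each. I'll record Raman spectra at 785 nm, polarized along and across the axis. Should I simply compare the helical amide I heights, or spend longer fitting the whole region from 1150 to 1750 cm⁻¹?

The short route lets one peak speak for every helix in the beam. A pooled signal can mislead when its contributors pull in opposite directions. Mice that switch sides after a mistake can seem to repeat it, once their inattentive spells of choosing one side are averaged in.

Is there an opposing contributor here? In silk there can be: axial α-helices scatter amide I more strongly along the fiber, and 3₁-helices across it, which probably lets an aligned mixture pass for random. But my fibers are α-helical throughout, so nothing is there to subtract.

Amide I will do. I'll fit its height in both spectra, calculate P = (I∥ − I⊥)/(I∥ + I⊥), and read increasingly positive values as better axial alignment.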